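A plant physiologist would naturally assume that streptomycin, which stops protein synthesis in chloroplasts, spares an enzyme made elsewhere. Yet treated leaves are slower to clear the pigment zeaxanthin, the job of just such an enzyme, possibly because it responds to blocked repair. Knowing a drug's advertised target doesn't tell you everything it changes.

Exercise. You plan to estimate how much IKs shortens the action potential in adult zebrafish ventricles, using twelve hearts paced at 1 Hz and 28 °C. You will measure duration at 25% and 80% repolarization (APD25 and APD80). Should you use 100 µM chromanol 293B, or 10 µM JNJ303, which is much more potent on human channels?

Solution. Both options identify a process by a drug's reputation, so any additional action will be miscounted. The blocker corresponds to streptomycin, and the other cardiac currents to the supposedly untouched enzyme. An extra action that delays repolarization will inflate your estimate.

Only measurement reveals which drug is at fault. JNJ303 gives the larger prolongation, about 16% against 10%, but barely blocks zebrafish Kv7.1/KCNE1 (IC50 above 100 µM). Its effect is probably off-target.

Choose chromanol, with time-matched controls. Confirm that APD80 − APD25 lengthens. Then confirm that prolongation grows, roughly doubling, when chromanol follows 30 minutes of maintained IKr block with 10 µM E4031. JNJ303 detectably does neither.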